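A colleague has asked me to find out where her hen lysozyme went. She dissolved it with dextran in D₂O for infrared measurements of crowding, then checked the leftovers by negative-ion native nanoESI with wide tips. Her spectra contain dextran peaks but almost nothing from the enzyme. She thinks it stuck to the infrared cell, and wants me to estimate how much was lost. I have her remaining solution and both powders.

The enzyme may never have left. In negative mode, D₂O can all but silence a protein, seemingly through extensive sodium attachment, while a neutral sugar polymer stays visible. I will first make identical fresh mixtures in H₂O and D₂O, keep both away from the cell, and spray them with matching tips and settings. If lysozyme fades only in D₂O, her spectra cannot measure adsorption. I can then try her leftovers with 1 µm tips, ammonium acetate or in-source activation. Those recover only part of the signal, so I will quantify by ultraviolet absorbance.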